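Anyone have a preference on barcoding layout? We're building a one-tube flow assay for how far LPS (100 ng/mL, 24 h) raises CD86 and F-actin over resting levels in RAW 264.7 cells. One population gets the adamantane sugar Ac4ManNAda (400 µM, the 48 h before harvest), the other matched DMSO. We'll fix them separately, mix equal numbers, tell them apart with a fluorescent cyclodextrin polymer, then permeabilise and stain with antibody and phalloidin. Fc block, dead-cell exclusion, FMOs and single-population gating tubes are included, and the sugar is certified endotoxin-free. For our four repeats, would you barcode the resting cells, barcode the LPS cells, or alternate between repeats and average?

The barcode is read after fixation, but it is installed in living macrophages over 48 hours, including the whole LPS response. At 400 µM, an acetylated mannosamine analogue could alter sialylation, metabolism or growth, and it places a bulky hydrophobic group on surface glycans. CD86 is heavily glycosylated, and F-actin responds to adhesion and stress, so either readout might move. Endotoxin certification excludes one route to activation, and matched DMSO covers the solvent, but neither tests the sugar itself.

If I label the resting cells, any sugar effect changes the denominator. If I label the LPS cells, it changes the numerator. Alternating looks attractive, and a geometric average would cancel the effect if the sugar multiplied both states by the same factor. But it might raise the resting level while leaving the stimulated level unchanged, or specifically blunt the LPS response. Averaging would then retain a bias, and two repeats per orientation would provide no sugar-free fold change to compare against.

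The remaining controls address other problems. Separate fixation prevents the populations from signalling to each other after mixing, Fc block and dead-cell exclusion limit nonspecific staining, and FMOs help place gates. The single-population tubes establish barcode separation, but within any repeat they still tie sugar to treatment. I cannot say that the label does perturb these cells, only that the choice of layout depends on knowing.

Before the four repeats, I would run resting and LPS-treated cells, each with and without sugar, in triplicate cultures. Stain them in separate tubes at equal cell numbers using the full protocol, including the cyclodextrin polymer, and compare CD86 and F-actin within each state. If labelling shifts neither readout appreciably relative to the LPS effect in either state, alternate and average. If only one state is unaffected, always barcode that one. If both are affected, drop the sugar and barcode with an amine-reactive dye after fixation, when the cells can no longer respond to it.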